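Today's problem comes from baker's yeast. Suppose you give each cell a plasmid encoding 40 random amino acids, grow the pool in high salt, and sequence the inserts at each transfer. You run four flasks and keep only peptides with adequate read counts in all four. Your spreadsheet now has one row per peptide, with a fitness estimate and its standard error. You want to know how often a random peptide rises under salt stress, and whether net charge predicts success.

Before you divide winners by rows, ask where the rows came from. Plasmids mutate as they are propagated, so one insert can leave many descendants differing by a residue or two. These are real molecules, which can pass your filter in all four flasks. One family can fill a fifth of the spreadsheet, though how often that happens is poorly known, so measure your own. If that family wins, your rate is inflated. If it loses, your rate is deflated. Either way, your interval is too narrow.

So count the mismatches between every pair of peptides, flanks included. Unrelated ones should differ at about 38 positions. Join any pair within a cutoff, letting chains merge. That is single-linkage clustering. Vary the cutoff and settle where membership stops changing.

From each family, take the member with the smallest standard error, regardless of its fitness. Divide the significantly rising representatives by the number of families, and build your interval from those counts. When you test charge, make family a random effect. And remember that your answer describes only the families you could detect.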